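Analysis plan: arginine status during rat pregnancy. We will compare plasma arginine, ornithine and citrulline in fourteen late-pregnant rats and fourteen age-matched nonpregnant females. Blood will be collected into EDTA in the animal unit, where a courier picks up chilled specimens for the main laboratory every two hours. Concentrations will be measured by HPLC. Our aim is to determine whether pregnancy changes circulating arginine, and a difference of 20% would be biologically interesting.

Each sample will be centrifuged in the animal unit immediately after collection. Plasma will be quick-frozen, transported frozen, stored at −80°C and deproteinized promptly when thawed. Draw-to-freeze intervals will be recorded.

Sending chilled whole blood would be simpler, but in mice a two-hour hold on ice can reduce arginine to less than 20 µM and raise ornithine beyond 150 µM, even from clean draws. Arginase is the suspected cause. That evidence is preliminary and does not establish the rate in rats, but a much smaller loss could obscure our target difference.

Whole-blood transport will therefore require a pilot. We will divide blood from several rats in each group, separating one portion at once and the other after the longest expected wait and journey. Transport will be accepted only if the change in both groups is small relative to 20%.

Analysis will begin with individual concentrations and arginine/(ornithine + citrulline). Very low arginine with raised ornithine and a roughly unchanged sum will suggest conversion. Samples with unvalidated delays will be neither reported as circulating levels nor rescaled by a fixed factor.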